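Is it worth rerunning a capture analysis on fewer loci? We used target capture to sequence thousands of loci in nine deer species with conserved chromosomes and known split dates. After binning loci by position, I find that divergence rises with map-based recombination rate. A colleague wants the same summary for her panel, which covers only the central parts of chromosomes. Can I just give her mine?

Rerun it, because her sign could be the opposite of yours. Fast-diverging, highly recombining ends can conceal a negative relationship between them.

Check that divergence turns upward at the ends. Then plot each pair's divergence–recombination covariance against split date, separately for all bins and the middle half, trying several cutoffs. Central values that grow increasingly negative indicate slower substitution at higher recombination, which fits purifying selection but does not prove it. Labs disagree on how general this is, so inspect each chromosome and send her both results.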